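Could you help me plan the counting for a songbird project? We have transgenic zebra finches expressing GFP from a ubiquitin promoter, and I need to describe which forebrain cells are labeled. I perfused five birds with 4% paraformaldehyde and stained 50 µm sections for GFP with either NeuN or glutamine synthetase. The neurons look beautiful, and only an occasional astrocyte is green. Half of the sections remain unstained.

First, heat some spare sections to unmask GFP, and keep their immediate neighbors unheated. Use 0.1 M Tris (pH 8.0) containing 50 mM glycine for 15 minutes at 80°C, before any blocking. Counting your present slides could make broad expression look neuronal, because aldehyde fixation can leave astrocytic GFP poorly detectable even where neurons stain well.

Next, cool and rinse the sections, and take both series through the same antibody run. Give each series its own wild-type finch tissue, since heat can change background. Read the antibody channel, as GFP's own fluorescence may fade.

Acquire everything at one confocal setting that is sensitive enough for faint glia, and take cutoffs from the corresponding wild-type sections. In each bird and region, score the percentage of glutamine synthetase cells containing GFP, and do likewise for NeuN.

Adopt heating if it raises the percentage while leaving wild-type tissue blank and markers and structure intact. The approach rests on limited observations in mice and may not carry over to finches. If your two series agree, keep your original protocol.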